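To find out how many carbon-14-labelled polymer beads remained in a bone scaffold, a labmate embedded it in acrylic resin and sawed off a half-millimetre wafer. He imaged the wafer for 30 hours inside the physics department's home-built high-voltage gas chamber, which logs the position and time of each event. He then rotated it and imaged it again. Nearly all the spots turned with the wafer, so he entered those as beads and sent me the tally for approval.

The tally may be too high. In wafers thicker than about 100 µm, surface air pockets can make false spots that rotate with the sample, and spectra cannot reliably expose them. He should split the first run into about 25 equal intervals and plot every spot's counts. Beads will hold steady within counting noise, whereas pockets tend to climb for hours before levelling, and dust or electronic discharges tend to fade. Only steady spots with adequate counts belong in the tally. Timings may differ in this chamber, which a nonradioactive wafer would help him check.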